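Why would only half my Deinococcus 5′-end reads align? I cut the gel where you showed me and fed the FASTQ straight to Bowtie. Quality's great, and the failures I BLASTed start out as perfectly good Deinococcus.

Your reads most likely run through short inserts into the 3′ adapter. Bowtie aligns end to end, so an adapter tail sinks the read, whereas BLAST simply reports the part that matches. Even a correct gel cut can let through many inserts shorter than the read, so your library is probably fine.

To confirm, look at where those BLAST matches stop. The remaining bases should begin with the same adapter sequence each time. Run cutadapt with -a followed by your 3′ adapter, plus -q 20 -m 16, and realign, trying 100,000 reads first. Require exact matches below 20 bases to limit chance hits. If that adapter carries random bases next to the insert, remove those too. Leave the 5′ end alone, since that's the position you're measuring.

Check that recovered ends pile up at known starts, and count short and full-length inserts separately, because they can come from different loci.

If the failures instead match Deinococcus along their whole length, see what they hit. Reads from rRNA or other repeats are suppressed by Bowtie's -m 1 option, so check whether you used it. Otherwise, make sure your index is for the right strain and includes every replicon, which for D. radiodurans R1 means two chromosomes and two plasmids.

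If you can't identify the tail, shorten the failures from the 3′ end one base at a time, down to 16, setting each aside once it matches exactly. Bowtie 2 with --local also works for longer inserts, but discard alignments clipped at the RNA's 5′ end, because they shift the apparent start.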